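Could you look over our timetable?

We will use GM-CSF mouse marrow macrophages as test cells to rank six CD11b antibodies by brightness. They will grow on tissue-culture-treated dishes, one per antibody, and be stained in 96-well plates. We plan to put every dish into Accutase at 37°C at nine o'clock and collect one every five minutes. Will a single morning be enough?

That schedule leaves samples waiting in an active treatment, and treatments go on removing susceptible material after their job is done. Clearing briefly fixed rice leaves for microscopy can likewise erase fluorescent protein signal, possibly because fixation was incomplete. Here the susceptible material is your antibodies' target. Warm Accutase reduces CD11b staining, probably by proteolysis, so later dishes may be dimmer still, and a good antibody could rank last.

A morning should do, but build it around a short, unwarmed digestion, because ten minutes at room temperature keeps CD11b comparable to an EDTA harvest. Stagger the starts so that each dish gets exactly that. Collect released cells in cold medium with 10% serum and gently scrape the rest instead of waiting. Pool all six dishes, then divide the cells among the antibodies.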